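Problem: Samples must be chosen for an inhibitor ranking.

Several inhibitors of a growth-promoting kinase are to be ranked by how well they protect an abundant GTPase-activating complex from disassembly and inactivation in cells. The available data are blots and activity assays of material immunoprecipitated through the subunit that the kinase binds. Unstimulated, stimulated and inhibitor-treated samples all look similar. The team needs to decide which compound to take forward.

Cause: These data cannot support a ranking, because even the controls do not separate. The precipitate represents the entire cellular complex, of which the kinase may occupy under 1%. Any change limited to that portion is diluted a hundredfold or more, in activity assays as well as blots.

Remedy: Generate the ranking from kinase immunoprecipitates. Use a total-kinase antibody, milligrams of lysate and a buffer shown to retain the complex. Check inputs and IgG background, then quantify kinase, substrate and partner.

Calculate R = partner/substrate. First establish that stimulation lowers R while substrate/kinase stays level. Then score each compound at matched doses:

Protection = (R with inhibitor − R stimulated) / (R unstimulated − R stimulated).

Values near one indicate full protection. Flag compounds that reduce both subunits together, since they are reducing binding. Repeat the activity assay on these same precipitates, normalized to substrate.

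Limits: The approach has been tested on few systems and is semiquantitative, so replicate it and treat close scores as ties. Confirm downstream signaling separately before committing to a compound.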